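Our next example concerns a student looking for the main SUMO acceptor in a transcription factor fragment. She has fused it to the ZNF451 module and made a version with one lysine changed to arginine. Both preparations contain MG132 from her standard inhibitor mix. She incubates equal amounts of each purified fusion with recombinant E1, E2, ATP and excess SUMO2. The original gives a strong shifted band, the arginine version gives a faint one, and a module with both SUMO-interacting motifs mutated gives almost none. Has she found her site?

Before answering, recall when MG132 should worry us. In living cells, blocking the proteasome can reduce the modification this module drives. The likely reason is that SUMO2/3 piles up on other proteins, leaving less for the fusion. So in cells we omit the drug by default, and because findings vary between laboratories, we check with treated and untreated wells.

Now look at where her reaction happens. It is a tube of purified proteins. There is no proteasome to inhibit, no backlog of cellular conjugates, and she has supplied SUMO2 in excess. The inhibitor has no way to drain that supply, and she need not remake her preparations. Her negative control is sound too. With both motifs mutated, it would even suit cells, where a single mutant can stay active.

She can therefore read the gel in the ordinary way. She divides shifted fusion by total fusion in each lane and compares the fractions at the same reaction time. Removing that lysine removes most of the modification, so it is very likely her main acceptor.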